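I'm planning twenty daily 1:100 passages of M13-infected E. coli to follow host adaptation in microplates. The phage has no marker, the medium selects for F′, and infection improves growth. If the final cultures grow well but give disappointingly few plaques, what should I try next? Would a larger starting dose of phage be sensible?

A larger dose changes only the beginning, whereas your design depends on something being handed down for over a hundred generations without direct selection. Small failures of inheritance can add up over that span, however complete the initial infection.

M13 probably slips away like this, as established infections carry fewer genomes and shed phage-free daughters. You might then credit the phage with adaptations that arose after it had gone.

I would change the transfers instead. Neither faster growth nor F′ selection stops M13 disappearing from most lines, but about 1% uninfected ancestor each day can maintain it. Grow the ancestor fresh from frozen stock, match its density to your cultures, and dilute it 1:100. Add 2 µl, with 2 µl of passaged culture, to 196 µl of medium, in control wells too. Since cultures can stay fast without phage, spot their filtrates on an ancestral lawn every five passages, and check negatives by PCR.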